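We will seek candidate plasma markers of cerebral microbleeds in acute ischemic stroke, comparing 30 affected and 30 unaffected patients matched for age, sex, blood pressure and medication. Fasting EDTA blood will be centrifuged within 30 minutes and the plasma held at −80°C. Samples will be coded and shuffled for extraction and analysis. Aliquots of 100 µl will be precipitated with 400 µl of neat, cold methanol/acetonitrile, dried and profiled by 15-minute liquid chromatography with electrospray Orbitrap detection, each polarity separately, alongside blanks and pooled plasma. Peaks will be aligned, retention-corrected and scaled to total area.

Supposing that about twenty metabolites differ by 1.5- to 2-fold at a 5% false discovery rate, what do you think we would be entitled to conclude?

You could conclude that these metabolites are associated with microbleeds in this stroke cohort and are reasonable candidate markers, with roughly one false discovery expected among the twenty.

Retention and sensitivity can drift over a run this long, but drift would have to track patient group to create systematic differences. Shuffling spreads both groups across the sequence, so whatever survives correction mainly adds noise, which the pooled plasma lets you measure. That could hide weaker markers, but it would not plausibly produce twenty 1.5- to 2-fold differences. Matching and uniform handling further support the associations. The candidates merit identity confirmation with standards and targeted measurement in an independent cohort.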